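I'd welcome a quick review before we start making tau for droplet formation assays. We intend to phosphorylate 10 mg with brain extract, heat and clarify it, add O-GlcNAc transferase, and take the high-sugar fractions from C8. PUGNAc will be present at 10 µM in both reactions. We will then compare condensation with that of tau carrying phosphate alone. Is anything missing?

Most people would ask about the extract's O-GlcNAcase, but your PUGNAc covers that. I am more interested in the uneven reaction sitting upstream of a fine separation. If one treatment scatters retention times more widely than the next one shifts them, position in the peak says little about the second treatment.

The extract's kinases produce many phosphoforms, and these probably swamp the sugar's contribution. Whatever the mechanism, tau treated this way shows no detectable O-GlcNAc enrichment on C8. Your high-sugar sample would be merely average, and similar droplets in both samples might wrongly persuade you that glycosylation is unimportant.

Move the extract to the end, because the column does enrich tau that has no phosphate. You give up roughly a 1.4-fold stimulation of the transferase at best, and overall phosphorylation changes little, although sites near a sugar may fall somewhat. Glycosylate for three days at 31°C and pick narrow C8 fractions by MALDI-TOF. Desalt the leftovers and repeat, aiming for about 3 mg with two GlcNAc per molecule on average. Then phosphorylate the desalted pool, still with 10 µM PUGNAc, and keep all the tau after heating and desalting.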